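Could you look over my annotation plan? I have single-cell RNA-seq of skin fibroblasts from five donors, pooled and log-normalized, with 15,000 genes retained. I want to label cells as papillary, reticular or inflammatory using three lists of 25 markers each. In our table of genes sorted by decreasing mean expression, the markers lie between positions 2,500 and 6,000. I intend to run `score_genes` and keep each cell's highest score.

Your markers all rank well below the top expression bin, which holds about 600 of your 15,000 genes. Highest-score labeling goes astray when markers fall in that very wide bin, where poorly matched controls give each list its own offset. Yours occupy narrow bins, so their controls should already be close in expression.

Go ahead with `score_genes` on the pooled fibroblasts, once per list, and label each cell by its maximum. Plot the three scores by cluster as you normally would, and retain them for cells that lie between states.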